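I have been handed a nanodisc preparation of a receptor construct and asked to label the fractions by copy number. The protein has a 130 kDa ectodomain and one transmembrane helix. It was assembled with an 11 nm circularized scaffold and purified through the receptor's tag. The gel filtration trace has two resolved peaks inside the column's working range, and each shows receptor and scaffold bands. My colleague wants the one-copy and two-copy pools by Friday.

Before I write on the tubes, is there any reason for the fuller disc to come off last? That can happen when a protein occupies much of a closed belt and has little bulk outside it. Another copy then pushes out enough lipid to make the particle more compact, sometimes as compact as a one-copy disc with a shorter scaffold.

This receptor puts only one helix in the membrane. The bilayer is about 9 nm across and holds around 210 lipids. A helix covering roughly 1.2 nm² displaces 2 × 1.2/0.6, or four of them, which is about 3 kDa. Two helices fit easily without deforming anything. Meanwhile, the second receptor hangs another 130 kDa in solution, so it should clearly increase the hydrodynamic size.

I will therefore read the trace in the ordinary way, with two copies in the earlier peak and one in the later. I will pool them separately, leave out the overlap, and run our routine calibrated gel, expecting receptor-to-scaffold molar ratios near 1 and 0.5, respectively.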